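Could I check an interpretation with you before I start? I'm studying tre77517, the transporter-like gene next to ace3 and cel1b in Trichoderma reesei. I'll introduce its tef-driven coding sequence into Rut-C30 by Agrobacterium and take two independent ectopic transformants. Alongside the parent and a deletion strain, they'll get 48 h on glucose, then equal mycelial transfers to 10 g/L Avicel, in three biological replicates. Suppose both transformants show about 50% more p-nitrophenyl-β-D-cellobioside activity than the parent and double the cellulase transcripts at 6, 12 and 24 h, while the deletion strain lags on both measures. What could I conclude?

If I imagine crediting tre77517 and later proving wrong, my first suspect is its neighbourhood. ACE3 activates cellulase genes, and CEL1B can influence induction, so raising either might mimic this result. But the construct carries only the tre77517 coding sequence and sits ectopically. To activate those neighbours directly, its promoter would have to land near them in both independent transformants, which is very unlikely. Two unrelated insertions that each happen to give the same increase are also improbable. If ace3 rose in response to the extra TRE77517 protein, that would be part of the gene's mechanism.

The deletion is where the neighbours could matter unseen, because replacing the gene might disturb an adjacent regulatory region. That could account for some of the lag, and it would bother me if the deletion were the only evidence. It cannot explain the gain from copies inserted elsewhere, though, so I would need two separate artefacts that happen to agree. Ectopic complementation would settle how much of the lag belongs to the gene itself.

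Could the transformants simply have more biomass? Growth on Avicel is hard to measure, and extra mycelium would raise activity per volume. However, you transfer equal amounts, and normalised transcripts have already doubled at 6 h, when little growth on cellulose will have occurred. Biomass is a poor explanation for both measurements.

I would conclude that tre77517 promotes cellulase gene expression and cellulase production in Rut-C30 on Avicel. Extra expression increases the response, while the deletion's lag suggests that the gene is needed for timely induction without being essential. The 50% gain refers to activity on the cellobioside substrate, largely from CEL7A, so total cellulose hydrolysis needn't rise equally. Whether the protein transports a sugar, senses one or acts through ACE3 remains open.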